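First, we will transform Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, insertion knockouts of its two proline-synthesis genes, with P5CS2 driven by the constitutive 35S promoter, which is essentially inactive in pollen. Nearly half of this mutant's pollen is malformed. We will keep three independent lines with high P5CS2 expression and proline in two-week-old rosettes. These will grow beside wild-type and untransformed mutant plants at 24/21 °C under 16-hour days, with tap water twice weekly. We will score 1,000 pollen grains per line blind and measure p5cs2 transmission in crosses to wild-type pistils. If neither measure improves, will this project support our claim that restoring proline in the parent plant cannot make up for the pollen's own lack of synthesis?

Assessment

Half of your mutant's pollen inherits neither working gene, which fits with nearly half being malformed. Your readouts should detect a rescue well. With 1,000 grains, the standard error on that proportion is about 1.6 percentage points, and crossing to wild-type pistils tests function without involving mutant female tissue. Leaky 35S activity in pollen is no threat to a negative result either, since it would push towards rescue. Three independent lines make it unlikely that damage from one insertion would hide an improvement.

The harder question is whether the extra proline ever gets near the pollen. You will select on two-week-old rosettes, but microspores develop weeks later inside anthers. Leaf proline can be built into protein, oxidised by proline dehydrogenase or sent to other sinks, and transgene expression can fall as plants age. Whatever reaches the flower must still pass up the filament and through the anther wall to the locule. Local synthesis cannot be assumed to fill the gap, because 35S is also weak in the tapetum, the layer that feeds the microspores.

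You could therefore have proline-rich leaves and anthers that remain as deficient as before. The pollen would then fail whether or not it could use proline supplied by the parent. All three lines share the promoter, so their agreement would not separate those explanations.

As it stands, a negative result would show that this construct fails to rescue, but I am fairly sure it would not carry your broader claim, given the real risk that proline was never restored where it is needed. Measure free proline in developing anthers of all three lines beside both controls, ideally with the microspores separated out so that defective grains don't drag the value down. If the surrounding tissue reaches at least wild-type levels and the pollen still fails, your claim has support. If it stays low, you can conclude only that raising proline in vegetative tissue is not enough.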